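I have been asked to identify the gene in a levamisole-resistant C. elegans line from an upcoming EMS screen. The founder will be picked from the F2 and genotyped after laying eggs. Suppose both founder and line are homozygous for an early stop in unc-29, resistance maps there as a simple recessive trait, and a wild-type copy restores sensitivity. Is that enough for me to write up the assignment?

Rescue can leave a founder unexplained when that animal was selected as a heterozygous F1. Two recessive mutations might then have acted together, with only one persisting in the homozygous line.

My founder will be an F2 that is already homozygous for the stop. The genotype being selected is therefore the same one being rescued, and there is no phenotype in a heterozygote to account for. The usual backcrossing, homozygous variant filtering and rescue answer the question. With those results, I will report a recessive unc-29 allele as the cause of resistance.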